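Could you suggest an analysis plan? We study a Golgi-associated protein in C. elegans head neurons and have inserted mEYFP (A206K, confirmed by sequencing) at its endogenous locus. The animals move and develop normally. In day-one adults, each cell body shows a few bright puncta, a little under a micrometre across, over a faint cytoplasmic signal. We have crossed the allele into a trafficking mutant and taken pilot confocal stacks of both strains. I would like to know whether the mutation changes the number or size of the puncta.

The detail that matters is your tag, which is EYFP with a confirmed A206K substitution, expressed at native levels. Puncta of this size in worm neuronal cell bodies are suspect when the tag is mNeonGreen, which can form largely immobile foci by itself, even from a single copy. Ordinary EYFP and mCherry can also aggregate. Such fusions need a tag-only control and a different fluorophore, since lowering expression or moving the tag may preserve the artefact. Monomeric EYFP stays diffuse in these cells even when overexpressed, so you already have the tag you would switch to. Go ahead with ordinary quantification.

1. Grow both strains together at the same temperature, and pick L4 larvae the day before imaging so that their ages match.

2. Choose one neuron that you can identify reliably. Mount both strains in the same way, and alternate between them during each session.

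3. Collect stacks through the whole cell body with fixed laser power, gain and slice spacing. Set these on the brightest animals so that no pixels saturate.

4. Hide the genotypes, subtract background, and segment the puncta in three dimensions using one threshold rule throughout. Check a sample of the outlines by eye.

5. Record puncta per cell, punctum size and total cell fluorescence. The last measurement helps distinguish redistribution from a change in protein abundance. Treat sizes near the resolution limit as approximate.

6. Use your pilot variability to choose a sample size, and repeat on independent days. Treat the animal as the unit of analysis, and report the differences between genotypes with confidence intervals.

If you also want to say that the puncta remain on the Golgi in the mutant, add a Golgi marker or antibody, as you would for any compartment assignment. The comparison of number and size can proceed with the strains you have.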